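Fluorescent spots pile up when a drug stops cells digesting their recycled contents, and their number is used to measure recycling. With long treatment, counts can shift even in mutants that cannot recycle this way, possibly through unrelated disturbances.

Similarly, an inhibitor meant to stop amyloid clusters forming on fibrils also disarms finished clusters of other origins, making fibrils seem their source. Each reagent's extra effect is mistaken for its intended one.

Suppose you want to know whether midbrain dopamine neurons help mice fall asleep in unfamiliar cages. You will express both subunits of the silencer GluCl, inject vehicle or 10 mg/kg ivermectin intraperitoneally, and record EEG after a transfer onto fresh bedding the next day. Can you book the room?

This plan also equates a drug's effect with its target's, letting other actions in unnoticed. Ivermectin is the inhibitor and time awake the spot count, so drug-induced waking would suggest that the neurons help mice settle.

By itself, 10 mg/kg can increase wakefulness and decrease NREM and REM sleep. Here you adjust dose, rather than exposure time, before booking:

1. Start at 5 mg/kg, which appears to spare control sleep. There is little room below, since 2.5 mg/kg leaves sleep unchanged even with both subunits.
2. Check that β-only mice, which lack functional channels, show no drug effect, including after transfer.
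3. Confirm silencing in two-subunit mice.
4. Compare ivermectin-minus-vehicle changes between the groups.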